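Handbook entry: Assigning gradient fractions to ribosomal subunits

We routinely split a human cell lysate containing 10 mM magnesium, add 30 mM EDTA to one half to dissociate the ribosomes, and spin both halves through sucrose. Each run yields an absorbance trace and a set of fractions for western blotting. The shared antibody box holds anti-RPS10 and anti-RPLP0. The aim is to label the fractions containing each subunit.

1. Keep every fraction, including the loading zone, because EDTA appears to release essentially all RPS10 (eS10) from the small subunit, leaving it at the top.
2. Extract RNA and assign subunits by 18S and 28S rRNA in each gradient. Antibodies alone mislead, since some RPLP0 (uL10) also leaves the large subunit.
3. Blot all fractions beside input, so that released protein does not seem lost.
4. Accept only markers that follow their rRNA in your buffer. Evidence for RPS10 release is qualitative and limited to one cell line and dose.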